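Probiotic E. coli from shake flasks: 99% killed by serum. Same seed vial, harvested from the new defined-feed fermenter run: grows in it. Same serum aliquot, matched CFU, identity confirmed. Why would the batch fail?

Most likely the defined feed changed the cells. Some E. coli strains are killed by serum after growth in rich broth such as LB but multiply in it after growth in glucose minimal medium. Hold the batch while you check three causes, likeliest first.

1. The cells adapted reversibly. Medium and slow, fed growth can alter capsule and O antigen, though the mechanism here is uncertain, and late harvests are often tougher than exponential cultures. If so, revisit the feed and harvest point, but restoring killing in the product would not prove safety, since cells in the gut can behave like minimal-medium cultures.
2. Carryover disabled the complement. Citrate or EDTA from the feed binds the calcium and magnesium it needs, and shed LPS consumes it. Wash twice and resuspend in buffer containing both ions.
3. The run selected a resistant variant, which an identity test would miss. Look for mucoid colonies, and if confirmed, restart from the seed bank with fewer generations.

To separate these, test washed and unwashed harvest, flask cells in spent fermenter medium, and harvest regrown for about ten generations in the flask medium. Also grow the seed in LB and M9 with 0.4% glucose to the same growth phase. Include ordinary flask cells and heat-inactivated serum, plating at 0, 1 and 3 hours.

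Killing restored by washing, or protection by spent medium, indicates carryover. Killing restored only by regrowth, or seed cells surviving only after M9, indicates adaptation. If resistance persists after regrowth, sequence several colonies against the seed. If results are unclear, compare capsule and LPS on gels.

Freeze some harvest now, without subculturing. Unless this is carryover, it is a real safety finding, because recipients get the fermenter-grown cells. Judge safety on the highest survival and, if feasible, test uncultured cells from the feces of monocolonized mice.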